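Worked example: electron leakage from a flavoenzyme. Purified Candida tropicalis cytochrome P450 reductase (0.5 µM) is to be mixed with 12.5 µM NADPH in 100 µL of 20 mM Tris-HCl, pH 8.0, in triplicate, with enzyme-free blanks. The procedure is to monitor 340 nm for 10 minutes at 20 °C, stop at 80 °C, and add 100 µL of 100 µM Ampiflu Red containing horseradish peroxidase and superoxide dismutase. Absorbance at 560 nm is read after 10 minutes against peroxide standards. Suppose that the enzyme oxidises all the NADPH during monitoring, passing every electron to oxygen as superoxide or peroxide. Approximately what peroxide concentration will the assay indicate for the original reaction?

I'll count electrons first. Each NADPH supplies two, enough for one peroxide or two superoxides, and two superoxides dismutate to one peroxide. Either route turns 12.5 µM NADPH into 12.5 µM peroxide. Dissolved oxygen, at roughly 250 µM, is ample.

If the answer came out wrong despite clean blanks and good standards, I would look first at the heating step, since unheated standards could not reveal a loss there. However, dilute peroxide is fairly stable during brief heating in clean buffer. Losing a substantial share would require appreciable metal or catalase contamination, which I have no particular reason to expect with purified enzyme. Could heating make more? Denaturation releases about 1 µM of flavin in total, but with the NADPH gone there is essentially no reductant left to drive further cycling. Carrying a peroxide spike through the heat step would confirm recovery.

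I also wonder whether superoxide is lost before the dismutase arrives. At pH 8 it dismutates spontaneously within seconds to minutes at these concentrations, and there is no substantial competing scavenger, so it ends up as peroxide anyway. Likewise, leftover NADPH could interfere with the peroxidase reaction, but it has all been consumed.

Adding the reagent gives 6.25 µM peroxide against 50 µM Ampiflu Red, an eightfold excess of dye, and yields about 6.25 µM resorufin. I therefore expect the assay to indicate approximately 12.5 µM peroxide in the original reaction, or 1.25 nmol, once the twofold dilution is accounted for, as it automatically is if the standards are diluted identically.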